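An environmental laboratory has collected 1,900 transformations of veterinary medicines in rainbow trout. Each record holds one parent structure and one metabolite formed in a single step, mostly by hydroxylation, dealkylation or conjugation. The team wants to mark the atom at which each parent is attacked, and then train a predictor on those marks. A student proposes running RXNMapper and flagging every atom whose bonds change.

**1. What would a quick run of that proposal get wrong?**

It would often flag innocent atoms beside the true site. The records omit co-reactants, so added atoms have no source. RXNMapper can map an existing carbonyl oxygen onto a new hydroxyl, inventing bond changes. Expect nearly twenty percentage points fewer exact labels than with maximum common substructure (MCS) alignment, and roughly triple the partly correct ones. LocalMapper does about as well as MCS, so learned mappers are not all affected.

**2. How should the trout records be labelled?**

Align by MCS, then apply rules, because experts mark where a reaction starts.

- Standardise charges and tautomers, compare heavy-atom counts and test subgraph containment.
- Detect glutathione first, since bond orders can change, and mark the atom receiving its sulfur.
- When a larger metabolite contains the parent, mark atoms gaining a neighbour, using the carboxyl carbon for carnitine conjugates.
- When the parent contains a smaller metabolite, mark the departing carbon at the cut, or a departing heteroatom's retained neighbour. Ester hydrolysis takes the carbonyl carbon, or the phosphorus or sulfur of inorganic esters.
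- Treat everything else as complex. Oxidative dehalogenation takes the halogen-bearing carbon. For identical skeletons, mark hydrogen or charge changes. Otherwise, loosen the MCS and mark changed environments. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.
- Add symmetry-equivalent atoms and log the rule used.

Exclude multistep records, simultaneous transformations and chiral inversions.

**3. How can the team verify the labels?**

The ranking rests on one database and its explanation is only probable, so hand-label n = 1.96²p(1−p)/e² random records. Expected accuracy p = 0.9 and margin e = 0.05 give about 140. Count exact, partial and neighbour-only matches separately for each mapper, because accepting any overlap can make RXNMapper look best. Search partial matches for parent atoms mapped into added groups, and concentrate further review on complex cases.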